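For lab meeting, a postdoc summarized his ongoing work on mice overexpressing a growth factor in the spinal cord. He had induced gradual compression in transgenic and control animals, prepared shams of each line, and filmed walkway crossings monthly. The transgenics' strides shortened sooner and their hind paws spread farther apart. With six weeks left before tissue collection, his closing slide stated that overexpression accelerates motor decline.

The slide goes beyond the data. A growth factor could maintain motor capacity while sensitizing pain pathways, and the resulting guarding would produce these same footprints. The true motor ranking might be the reverse of his.

He should start von Frey and tail flick testing now, repeating both with gait every two weeks in all four groups. The missing preoperative baseline should be acknowledged and collected next time.

Most importantly, he needs other measures of motor capacity. At the endpoint, he should time continuous swims without wall contact at 25–30°C and calculate speed, since buoyancy relieves the paws. He should also measure accelerating rotarod latency, delaying even the training until then in case it rehabilitates the mice. Each line is judged against its own shams.

If the transgenics swim more slowly and fall earlier, the motor deficit is credible. If they outperform controls while showing more hypersensitivity, guarding is the likelier account. That interpretation has little direct evidence behind it, so he should see whether a non-sedating analgesic improves their walking.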